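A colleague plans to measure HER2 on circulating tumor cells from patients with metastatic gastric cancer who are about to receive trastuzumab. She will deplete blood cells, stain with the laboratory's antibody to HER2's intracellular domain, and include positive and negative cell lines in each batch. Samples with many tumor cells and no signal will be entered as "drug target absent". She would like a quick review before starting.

The entry "drug target absent" claims more than this stain measures. An antibody reports only its own epitope. Hers binds inside the cell, whereas trastuzumab binds outside, and control lines cannot show that a patient's protein carries both sites.

DLL3 in small cell lung cancer illustrates the risk. A low score with a cytoplasmic tail antibody usually predicts progression on tarlatamab, yet a tumor can respond despite abundant unstained circulating cells, probably because altered splicing disrupts tail detection and spares the drug's extracellular site. Her HER2 stain could also miss cells that the drug recognizes.

She should reserve part of each sample. Whenever tumor cells are numerous and negative, she should stain one aliquot with her usual antibody and another with a validated extracellular antibody, running both control lines alongside. Signal from the extracellular antibody alone calls for sequencing the transcript's intracellular coding region and trying an antibody matched to trastuzumab's site, with a revalidated cutoff.

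She can proceed with her current assay, adding the paired stain and changing the entry to "HER2 intracellular epitope not detected".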